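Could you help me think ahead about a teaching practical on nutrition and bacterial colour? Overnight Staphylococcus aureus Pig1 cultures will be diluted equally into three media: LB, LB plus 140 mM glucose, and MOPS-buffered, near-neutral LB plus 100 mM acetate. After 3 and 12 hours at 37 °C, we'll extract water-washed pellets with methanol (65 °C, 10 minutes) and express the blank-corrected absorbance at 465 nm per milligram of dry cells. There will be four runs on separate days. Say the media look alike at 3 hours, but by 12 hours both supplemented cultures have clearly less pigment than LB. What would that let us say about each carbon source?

Your cultures will differ in more than carbon source, so consider what else could make them pale. MOPS is present only with acetate, and any effect it has won't cancel against plain LB. However, it would have to suppress pigment substantially by itself, which is unlikely for an essentially unmetabolised buffer at ordinary concentrations. The accompanying salt and steadier pH could contribute, but 100 mM acetate is the stronger candidate, especially in such a salt-tolerant organism.

Acidification matters more. With 140 mM glucose, S. aureus will probably drive unbuffered LB to roughly pH 5, while plain LB drifts alkaline. That is enough to alter growth and metabolism. Dividing by dry mass corrects for having fewer cells, but not for their physiological state. Similar readings at 3 hours don't exclude this, since both acid and pigment accumulate later. Acidification is a consequence of adding glucose, though, so it limits your explanation without undoing the observation.

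You could say that adding glucose lowers extractable carotenoid per unit biomass by 12 hours, and that acetate very probably does too, without needing acidic medium, provided its pH stays near neutral. You couldn't say that glucose directly represses pigment synthesis, or that it acts through the acetate it generates, although the result fits that idea. Nor does less pigment at 12 hours mean that pigment was destroyed, as it may simply have accumulated more slowly. Have the students record final pH and biomass. If they want to pursue the mechanism, add strongly buffered glucose medium with a matching buffer-only control.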